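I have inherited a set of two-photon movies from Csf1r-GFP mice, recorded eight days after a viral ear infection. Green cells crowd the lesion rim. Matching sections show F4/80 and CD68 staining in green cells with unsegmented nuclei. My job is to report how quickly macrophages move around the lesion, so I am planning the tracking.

Before tracking, I need to know whose movement I am measuring. Ly6G+ cells, probably unrelated to monocytes, can share this fluorescence, staining and nuclear shape, and they can build up after monocytes do. Day eight offers no reassurance.

I will stain matching sections for Ly6G (clone 1A8) and Ly6C, then count how many green rim cells carry Ly6G. Imaging separate CX3CR1-GFP mice would help, as those cells should be unlabeled there. If Ly6G+ cells are rare, "monocytes/macrophages" is reasonable. Otherwise, I will report speeds for "Csf1r-GFP+ myeloid cells."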